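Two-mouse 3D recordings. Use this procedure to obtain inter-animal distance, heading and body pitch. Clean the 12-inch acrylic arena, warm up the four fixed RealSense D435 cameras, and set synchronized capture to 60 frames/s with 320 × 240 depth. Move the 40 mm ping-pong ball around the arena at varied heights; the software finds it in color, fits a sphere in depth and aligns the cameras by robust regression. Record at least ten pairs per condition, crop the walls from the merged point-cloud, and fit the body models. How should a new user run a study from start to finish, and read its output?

We start with infrared light returning from fur. Some reflects off acrylic instead, but wall cropping removes most resulting stray points. Some fur is hidden by the partner, although four views usually leave enough surface to fit. Tight huddles remain the frames to inspect.

Next we turn depth into shared coordinates. Could misalignment smear the bodies? We would need disagreement approaching a centimetre to seriously distort a mouse roughly three centimetres wide. Many ball positions at varied heights constrain the alignment, and robust regression discounts bad detections, so we expect roughly millimetres. Finally, fitting discards limb and tail detail but keeps the centres and axes we need.

So we can run the procedure as written. We clean, warm up, synchronize and calibrate, confirm that the ball's views coincide, and leave the cameras untouched. We then record at least ten pairs per condition, merge, crop just inside the walls, fit, and review identities after close contact. We read distance as separation of body centres, which stays above zero during touching, heading as facing direction in the floor plane, and pitch as elevation of the body axis, with sustained high values indicating rearing. We compare conditions using summaries for each pair.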